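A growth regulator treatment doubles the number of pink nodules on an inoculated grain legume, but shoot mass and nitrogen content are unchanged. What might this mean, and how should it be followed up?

Most likely the plant is spreading the same fixation across more, smaller nodules. Legumes match fixation to their nitrogen demand and carbon supply, and pinkness usually indicates leghaemoglobin without telling you the rate.

Start by measuring total nodule dry mass per plant. If it is unchanged, smaller nodules probably explain the result. If it has risen, consider these possibilities:

- Each gram of nodule may be fixing less. Measure acetylene reduction per plant and per gram, and section fresh nodules to compare infected zones.
- Nitrogen may not be limiting growth. If a nitrogen-fertilised control grows no better, extra nodules are unlikely to help. Use 15N to check whether fixation has simply replaced soil uptake.
- The harvest may have been too early, or the nitrogen may be below ground. Analyse roots and nodules too, and sample later.
- The regulator may have a growth cost that cancels the benefit. Test it on uninoculated, nitrogen-fed plants.

If the regulator is a cytokinin, the count may include uninfected pseudonodules. These can be pink in chickpea, though that is uncertain in other legumes. Look for them on treated, uninoculated plants, and stain sections of the pink nodules with toluidine blue to check for large, dark purple infected cells.

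I'd repeat in a low-nitrogen medium with eight to ten pots per group, comparing treated and untreated plants that are inoculated, uninoculated or nitrogen-fed. Harvest at flowering and maturity, with whole-plant nitrogen in milligrams as the main outcome. If that and seed yield stay flat, with reasonably narrow confidence intervals, report increased nodule number with no detectable benefit to the plant, counting any pseudonodules separately.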